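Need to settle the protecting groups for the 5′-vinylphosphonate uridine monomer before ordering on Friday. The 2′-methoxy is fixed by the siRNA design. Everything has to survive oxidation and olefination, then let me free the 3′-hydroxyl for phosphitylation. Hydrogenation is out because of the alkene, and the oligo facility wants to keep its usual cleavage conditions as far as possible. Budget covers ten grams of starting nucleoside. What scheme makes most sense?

Use TBS on the 3′-hydroxyl and pivaloyloxymethyl (POM) esters on the phosphonate, initially leaving the uracil unprotected. POM comes off during ammonia deprotection, whereas ethyl or methyl esters need an extra silyl halide treatment on the support.

- Silylate both hydroxyls of 2′-O-methyluridine with TBS chloride and imidazole, then free the 5′ position with aqueous TFA in THF at 0 °C.
- Oxidize with Dess–Martin periodinane or IBX, and use the dried aldehyde crude.
- Olefinate with tetra-POM methylenebisphosphonate and sodium hydride in THF, starting at −78 °C. Separate the Z isomer carefully; the E isomer has a vinyl proton coupling near 17 Hz.
- Remove TBS with 1:1 formic acid and water at room temperature, allowing a day or more. Avoid TBAF, whose basicity threatens the POM esters.
- Phosphitylate with the usual cyanoethyl diamidite and a mild activator.

Ten grams should give a useful amount of amidite, but take one gram through first because the olefination is the likeliest place to lose material. If that gives mostly very polar material, try benzoylating N3 (1.5 equivalents of benzoyl chloride and 1.8 of Hünig's base in pyridine) before freeing the 5′ position. Unprotected uracil can derail dibromoolefination of this nucleoside, possibly by reacting with the aldehyde, though your olefination may be unaffected. The benzoyl comes off in the final ammonia treatment.

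Order the bisphosphonate in excess, and price the finished commercial amidite too, since it may be cheaper for a few oligos.

Before Friday, ask the facility whether it can run aqueous ammonia with about 3% diethylamine at 35 °C for roughly 20 hours, an established POM deprotection. If it insists on AMA, test a short oligo first.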